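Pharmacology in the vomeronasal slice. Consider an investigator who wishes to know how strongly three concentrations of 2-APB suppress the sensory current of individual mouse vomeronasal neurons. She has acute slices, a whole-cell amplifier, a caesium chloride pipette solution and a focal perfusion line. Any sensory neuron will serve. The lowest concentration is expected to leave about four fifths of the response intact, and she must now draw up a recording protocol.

Choose a stimulus that produces a large current, even if few neurons answer it. Here that means 10 nM 17β-estradiol 3,17-disulfate (E1050), for which about 500 pA at −70 mV is a reasonable planning value. The customary 1:100 urine excites far more cells but evokes only a few picoamperes in each. Removing a fifth thus costs the steroid response some 100 pA, while the urine response changes by an amount resembling baseline noise.

The price is a search. Sensitive neurons lie apically and make up roughly a tenth of cells or far fewer. Support for their large currents is also limited to a single laboratory's genetically altered mice, so preliminary recordings should confirm the size locally.

Once a responder is found, 5 s pulses in matched vehicle reveal its recovery interval, rundown and coefficient of variation (CV). The number of pulses per condition, n, should satisfy CV × √(2/n) < 0.07. Fractional block is then 1 − I(2-APB)/I(control), taken within the cell and verified by washout. This measures suppression of the pathway without identifying the drug's target.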